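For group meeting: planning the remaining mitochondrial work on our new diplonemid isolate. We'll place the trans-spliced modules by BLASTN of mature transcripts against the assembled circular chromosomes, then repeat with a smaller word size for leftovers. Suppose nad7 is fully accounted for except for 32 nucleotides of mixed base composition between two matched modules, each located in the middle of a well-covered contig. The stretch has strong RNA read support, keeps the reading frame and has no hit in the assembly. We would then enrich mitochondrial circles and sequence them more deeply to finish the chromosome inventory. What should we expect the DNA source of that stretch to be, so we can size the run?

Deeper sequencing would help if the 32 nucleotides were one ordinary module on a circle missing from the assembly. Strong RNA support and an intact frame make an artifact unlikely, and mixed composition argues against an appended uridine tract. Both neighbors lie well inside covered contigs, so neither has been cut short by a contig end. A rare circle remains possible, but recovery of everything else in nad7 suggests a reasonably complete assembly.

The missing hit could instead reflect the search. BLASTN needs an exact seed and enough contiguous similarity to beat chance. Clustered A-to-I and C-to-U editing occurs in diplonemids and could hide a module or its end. What would an edited end look like? The alignment would stop where the cluster begins, leaving a well supported, in-frame stretch between two apparently complete modules. That fits this gap without any unseen piece. Smaller words could still find no seed, and deeper sequencing would only return the same unedited DNA.

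The likeliest source is therefore the flank of one or both neighbors, on contigs already assembled. Take about 50 genomic bases after the upstream match and 50 before the downstream match, in transcript orientation. Recode G as A and T as C in both DNA and cDNA, and extend each alignment without gaps. Then restore the bases and check that the differences run from genomic A to cDNA G and genomic C to cDNA T.

A fit across all 32 positions would be very unlikely by chance, so enlarge those modules and leave the count unchanged. If neither flank fits, search all contigs and raw reads the same way. Budget no extra sequencing for this gap now.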